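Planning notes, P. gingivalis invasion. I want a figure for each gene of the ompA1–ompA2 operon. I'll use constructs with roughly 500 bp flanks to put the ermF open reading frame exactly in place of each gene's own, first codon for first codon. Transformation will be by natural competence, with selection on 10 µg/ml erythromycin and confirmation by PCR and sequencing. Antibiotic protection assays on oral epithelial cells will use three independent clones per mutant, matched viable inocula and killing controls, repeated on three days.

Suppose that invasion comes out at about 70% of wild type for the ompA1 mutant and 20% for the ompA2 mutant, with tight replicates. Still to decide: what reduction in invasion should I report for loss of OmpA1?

The comparison assumes that the ompA1 mutant differs from wild type only through loss of that gene. The chief alternative is polarity. Because ompA2 lies downstream and its deletion costs 80% of invasion, even a moderate fall in its expression could produce the whole 30% deficit, and independent clones would all share the error. That would be a serious concern with a cassette carrying its own promoter or terminator. Here, however, one coding sequence is exchanged exactly for another. The native promoter and intergenic sequence remain, and the transcript is still translated through the first position. An altered transcript could have somewhat different stability, but the usual causes of polarity have been removed, so there is no particular reason to expect a substantial drop.

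The mutants also carry ErmF, which wild type lacks. Its ribosomal methylation does not protect against the metronidazole and gentamicin normally used in this assay. Matched viable inocula and killing controls address the main differences in viability and susceptibility, and a marker cost large enough to remove nearly a third of recovery in a short assay is unlikely, provided all strains are grown without erythromycin beforehand.

Finally, OmpA1 and OmpA2 associate in the outer membrane, so removing one may alter the assembly or stability of the other. That would be a real consequence of losing OmpA1, although it means that the two reductions are not separate shares that should sum to 100%.

The figure to report is a reduction of about 30% in invasion on loss of OmpA1, or 70% of wild type, with its interval calculated across the independent experiments. The corresponding reduction for OmpA2 is about 80%. Complementation and an OmpA2 blot would strengthen the mechanistic account, but the design gives no reason to adjust or withhold the 30% figure.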